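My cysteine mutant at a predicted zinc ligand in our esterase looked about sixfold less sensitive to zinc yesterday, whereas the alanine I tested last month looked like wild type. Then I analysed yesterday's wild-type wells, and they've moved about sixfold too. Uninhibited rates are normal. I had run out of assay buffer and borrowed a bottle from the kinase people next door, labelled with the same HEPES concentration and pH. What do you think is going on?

The borrowed buffer probably contains something that binds zinc. Wild type and mutant shifted together, so there is no evidence yet that the cysteine changes anything. The candidates, likeliest first, are:

1. The buffer contains EGTA or EDTA. Both are common in kinase buffers and would lower free zinc without necessarily affecting your uninhibited rate.
2. It contains DTT, BSA or ATP, which also bind zinc.
3. Yesterday's zinc dilutions were wrong, in which case a fresh series will fix it.

Ask your neighbours for the full recipe, including anything added after labelling. Then run wild-type zinc curves in borrowed and freshly made buffer on one plate, using the same new zinc dilutions. If only the borrowed buffer gives the shift, you have your answer. A curve that stays flat and then drops steeply suggests a strong chelator being saturated. If both curves are normal, blame yesterday's dilutions, and if both are shifted, remake the zinc stock and check the pH.

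Then repeat wild type, cysteine and alanine together in your own buffer, rather than correcting yesterday's values. Cysteine can itself coordinate zinc, so alanine is the more telling test. If both still match wild type, that residue probably isn't needed for inhibition, and I'd move to the next candidate.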